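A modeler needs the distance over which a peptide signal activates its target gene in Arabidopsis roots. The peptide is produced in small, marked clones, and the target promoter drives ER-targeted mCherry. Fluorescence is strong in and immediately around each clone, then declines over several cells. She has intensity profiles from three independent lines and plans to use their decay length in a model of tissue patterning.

The usual approach fits an exponential to total fluorescence, but this may measure the reporter's movement along with the peptide's range. To see why, write the background-corrected signal at distance x as

F(x) = E(x) + C(x).

Here E is ER-confined protein, and C is free mCherry that the same construct can yield. Free protein crosses plasmodesmata. With effective diffusivity D and loss rate k, its idealized steady profile outside the expressing region is proportional to exp(−x/λ), where λ = √(D/k). Thus every line can show a smooth tail even where transcription is zero.

Only E locates expression, and the terms differ in appearance. Take thin, high-magnification confocal sections through the dim cells' nuclei, exposing for those cells. Count networks surrounding dark nuclei as expression, allowing for inheritance through division. Treat cells with only nuclear and cytoplasmic signal as probable recipients, without excluding weak expression.

The mobile fraction and its range have not been quantified, so no standard correction exists. If such cells appear, remeasure with ER-targeted CFP at comparable sensitivity and fit that profile for the model.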